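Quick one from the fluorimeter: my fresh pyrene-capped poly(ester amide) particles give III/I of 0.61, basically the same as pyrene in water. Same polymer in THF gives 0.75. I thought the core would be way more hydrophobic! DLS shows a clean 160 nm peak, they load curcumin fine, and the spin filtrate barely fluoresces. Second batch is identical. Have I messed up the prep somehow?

Your prep looks fine: a water-like 0.61 is normal for these particles, and the DLS, curcumin loading and dark filtrate all point to proper particles with bound dye. Most likely, the pyrene ends sit near the wet surface or among hydrated amides, which look very polar to pyrene. Substitution also blunts its III/I response, so free pyrene is an imperfect reference.

1. Measure a small analogue of your label in water and THF to establish its real range.
2. Add 0 to 100 mM potassium iodide, balancing salt with KCl. Strong quenching indicates exposed labels, while weak quenching suggests a polar interior.
3. For a second view of the core, try Nile red in unlabelled particles.

If you want to follow degradation, expect III/I to rise by roughly 10%. Confirm that for your polymer with a digest (2 mM NaOH, 24 hours, 37 °C), keeping filtrate fluorescence as a fallback. With enzyme, the ratio can peak before breakdown finishes and partly fall back, so compare rates by time to the peak.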